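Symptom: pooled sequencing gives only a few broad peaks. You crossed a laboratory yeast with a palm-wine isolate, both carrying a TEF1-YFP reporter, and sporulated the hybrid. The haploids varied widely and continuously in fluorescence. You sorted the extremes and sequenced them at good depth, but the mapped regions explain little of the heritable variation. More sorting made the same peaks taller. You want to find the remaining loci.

Likely cause: After a single meiosis, nearby alleles mostly remain together. If one raises expression and another lowers it, the sorter sees only their small net effect. Harder selection does little to change that, whereas recombination can both uncover loci and sharpen their positions.

Remedy: Rebuild the population with three meioses before any sorting for expression. Step 2 matters most.

1. Sporulate the original hybrid and isolate the spores.
2. Mate them randomly in bulk and sporulate again. Repeat this once more. Keep the populations large and unselected, so that alleles are not discarded along with their neighbors.
3. Recover more than a million haploids of one mating type, for instance with a fluorescent mating-type marker.
4. Correct YFP for cell size and collect about 100,000 cells from each 5% tail.
5. If time permits, regrow for about 20 hours and re-sort each pool in its own direction, twice. This helps with small effects, but skip it before skipping a meiosis.
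6. Sequence both pools, along with controls from before and after a sort that ignores YFP.
7. For each variant's allele-by-pool table, calculate G = 2Σ O ln(O/E). O is the observed count, and E is row total times column total divided by the grand total. Give G the sign of the frequency difference, so that opposing neighbors do not merge.
8. Apply tricube smoothing over roughly 40 kb, and call local maxima and minima.
9. Try absolute cutoffs of 5 and 10. Divide control peaks by experimental peaks to estimate the false discovery rate at each, and choose accordingly.
10. Run an independent replicate and compare its overlap with that of permuted peak positions. In a dense map, chance alone can match about a third.

Verification: Cancellation is supported only indirectly, and this fix has had mixed results elsewhere. Check that you gain reproducible loci over your original map at the same false discovery rate. Expect less improvement if a few large, unlinked loci control the trait.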